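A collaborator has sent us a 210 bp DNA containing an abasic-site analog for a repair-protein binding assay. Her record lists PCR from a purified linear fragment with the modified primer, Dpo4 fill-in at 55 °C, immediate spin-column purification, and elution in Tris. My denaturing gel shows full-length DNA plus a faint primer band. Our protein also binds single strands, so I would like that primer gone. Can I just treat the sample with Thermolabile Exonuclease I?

Adding exonuclease directly can backfire when primers still share a tube with Dpo4 and dNTPs, because at 37 °C they may be extended into duplex dimers that escape digestion. Your collaborator's column came after the fill-in, however, and removed both polymerase and nucleotides. Nothing remains to extend your primer, so proceed as you intended.

Supply magnesium with 1X ThermoPol buffer, use 0.5 µl of enzyme per 100 µl, and allow 4 minutes at 37 °C. Chill the tube, inactivate for 1 minute in a block preheated to 80 °C, and finish with your normal cleanup.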